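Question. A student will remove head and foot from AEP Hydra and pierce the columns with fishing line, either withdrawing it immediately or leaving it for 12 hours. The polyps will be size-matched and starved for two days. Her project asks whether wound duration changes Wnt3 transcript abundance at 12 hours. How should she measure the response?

Model answer. An early molecular response invites caution, because it can look healthy while the process it begins fails further on. Pseudomonas colonies, for example, can clear milk agar with one enzyme while lacking a second that they need to grow well on milk protein.

That error requires a claim reaching beyond the measurement. It would arise if she predicted ectopic heads. AEP induces Wnt genes as Basel and 105 do, without forming their extra heads, and even responsive strains need the regenerating oral end removed again before aboral wounds yield heads.

Her question, however, concerns transcript abundance itself, so no later step has to succeed. Ordinary qPCR in AEP answers it. She should harvest both groups 12 hours after piercing, extract RNA from independent pools, normalise Wnt3 to stable reference genes, and report the fold difference with its uncertainty.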